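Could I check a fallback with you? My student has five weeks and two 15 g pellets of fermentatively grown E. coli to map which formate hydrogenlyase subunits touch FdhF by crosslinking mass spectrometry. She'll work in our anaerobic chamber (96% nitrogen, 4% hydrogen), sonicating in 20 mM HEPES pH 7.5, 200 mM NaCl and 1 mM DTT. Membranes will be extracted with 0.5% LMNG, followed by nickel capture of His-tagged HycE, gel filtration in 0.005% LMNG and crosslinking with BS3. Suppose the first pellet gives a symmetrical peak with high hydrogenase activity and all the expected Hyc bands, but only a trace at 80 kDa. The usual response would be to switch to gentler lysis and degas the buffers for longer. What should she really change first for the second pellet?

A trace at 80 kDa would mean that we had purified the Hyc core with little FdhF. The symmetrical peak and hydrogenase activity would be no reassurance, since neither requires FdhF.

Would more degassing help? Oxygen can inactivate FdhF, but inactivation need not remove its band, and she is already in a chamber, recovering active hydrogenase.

We should also ask what the chamber adds. Its hydrogen is a substrate, so it can reduce the very complex we are purifying, and longer equilibration would leave that unchanged. Gentler lysis is poorly aimed too, since the rest of the assembly would have survived sonication. Simple dilution or poor FdhF production could explain the gel, but the gas is something we can easily test, because crosslinking needs contacts and can do without activity.

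No argument from these facts tells us whether air would hold FdhF on or drive it off. Only experimental evidence on formate hydrogenlyase, still sparse, supplies the answer, which is that FdhF is almost entirely lost under hydrogen and partly retained in air, despite oxygen damage to the hydrogenase site. Reduction may weaken the attachment, but that is not established.

So we should move her to the open bench, from sonication through crosslinking, keeping the same buffers and detergent. We can first run 1 g in air beside 1 g in the chamber and compare FdhF relative to HycE by mass spectrometry, including the lysate to show it was made. Once air gives the expected improvement, the other 13 g follows that route. We should choose fractions by their FdhF content and accept low hydrogenase activity as the price.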